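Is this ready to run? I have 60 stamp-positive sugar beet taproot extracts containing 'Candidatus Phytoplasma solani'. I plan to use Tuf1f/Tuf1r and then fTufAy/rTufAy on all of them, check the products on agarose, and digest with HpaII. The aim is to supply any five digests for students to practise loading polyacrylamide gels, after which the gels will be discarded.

This resembles a typing survey, where samples detected by one test can be lost or misclassified by the next. In beet, these primers can miss nearly half of the positives, for reasons still unknown, and HpaII alone lets tuf-d pass as tuf-b.

Those faults matter when you need the set to be representative or the labels to be right. You need just five tubes of cut DNA. Even losing half would leave about thirty products, and their types have no bearing on loading practice.

Go ahead as written. Choose five strong bands near 940 bp, digest those products with HpaII at 37°C, and give the class 8% gels.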